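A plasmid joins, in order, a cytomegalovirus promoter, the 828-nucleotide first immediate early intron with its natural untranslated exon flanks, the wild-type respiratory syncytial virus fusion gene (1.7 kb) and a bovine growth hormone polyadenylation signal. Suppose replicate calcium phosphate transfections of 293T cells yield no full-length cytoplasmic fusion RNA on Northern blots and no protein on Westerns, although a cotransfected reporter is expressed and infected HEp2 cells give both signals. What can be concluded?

The cotransfected reporter shows that DNA entered the cells and that they could express it, while the infected cells show that the probe and antibody recognise their targets. Because full-length cytoplasmic RNA is missing, the absent protein needs no separate explanation in translation or protein stability.

One concern is sensitivity, since infection produces abundant fusion RNA and a much weaker plasmid signal could be missed. However, a working cytomegalovirus construct in 293T cells is normally easy to detect. Trace expression remains possible, but ordinary expression is unlikely to have escaped both assays.

Another is the construct itself, because the reporter does not establish that the fusion plasmid is intact. Sequencing would settle that. The design has no evident fault: the intron retains its natural splice sites, and its position upstream of the coding region should neither alter the protein nor trigger nonsense-mediated decay.

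The viral sequence offers a plausible cause. Respiratory syncytial virus transcribes its genes in the cytoplasm with its own polymerase, so they have never been selected to survive nuclear processing. The AU-rich fusion gene may contain accidental polyadenylation signals, cryptic splice sites or elements causing retention or decay. Infection bypasses the nucleus and so does not test any of these.

Assuming the plasmid is correct, the wild-type fusion gene fails to yield detectable full-length cytoplasmic mRNA from this cassette, and the intron is not sufficient to rescue it. The block lies at or before the accumulation of cytoplasmic message, most likely in RNA processing or stability, but these data do not identify the step or exclude an additional later block. Nuclear RNA analysis with a 5′ probe, 3′ RACE and RT-PCR across the transcript would distinguish premature polyadenylation, missplicing and retention. A synonymously recoded gene in the same vector would test whether the nucleotide sequence is responsible.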